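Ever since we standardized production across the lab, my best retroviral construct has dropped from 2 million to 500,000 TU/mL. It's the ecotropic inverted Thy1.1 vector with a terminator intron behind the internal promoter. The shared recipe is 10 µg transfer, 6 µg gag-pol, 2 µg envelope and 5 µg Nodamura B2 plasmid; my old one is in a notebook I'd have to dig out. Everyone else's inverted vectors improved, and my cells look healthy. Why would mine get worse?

Most likely it's the B2, so leave it out for this construct. Inverted vectors usually lose titer because the internal promoter makes antisense RNA that pairs with the genome, and B2 shields that duplex from cellular defenses. Your terminator intron already stops that transcript in producer cells and is spliced out of the packaged genome. With little left to rescue, B2 can itself lower titer, possibly by binding structured regions of the genome and hindering packaging, though that mechanism is unproven.

B2 is also 22% of your DNA, but dilution alone probably wouldn't explain a fourfold drop. My next suspects are changed plasmid ratios or too little transfection reagent for 23 µg. Dig out the notebook, and compare harvest timing and titering method too.

To check, run four conditions in three independent transfections in six-well plates, at about one sixth of the 10 cm amounts: the shared recipe, B2 replaced with empty plasmid, B2 replaced with extra transfer vector, and your old recipe. Use the same DNA stocks and titer together on 3T3 cells by Thy1.1 staining at under 20% positive, ideally with an old frozen aliquot.

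Recovery with empty plasmid implicates B2, and the lab should then reserve it for inverted vectors without the intron. Further gain with extra transfer vector means genome was limiting. If only the old recipe works, return to it for this construct. If all four stay low, sequence your plasmid, make a fresh prep and check the ecotropic envelope stock.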